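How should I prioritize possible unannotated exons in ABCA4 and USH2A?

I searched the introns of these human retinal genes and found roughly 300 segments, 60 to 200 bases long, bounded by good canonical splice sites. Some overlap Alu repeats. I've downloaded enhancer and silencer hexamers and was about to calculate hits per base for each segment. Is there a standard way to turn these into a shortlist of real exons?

Score each segment by how much its motif coverage differs from that of its own flanking introns. Hits per base cannot distinguish a silencer-poor exon from an arbitrary piece of a silencer-poor intron. Genuine exons usually stand out locally, and most decoys don't.

On the sense strand, extract the segment minus 3 bases at either end, upstream intron positions −120 to −21, and downstream positions +7 to +106. Search each piece separately, marking bases touched by any motif only once. Calculate the marked fraction for the segment (De) and the two flanks together (Di), then take (De − Di) / max(De, Di). Use zero when neither has matches.

Do this for each list. Start with cutoffs above +0.14 for enhancers and below −0.22 for silencers, and tune them by cross-validation on known exons and pseudo-exons.

Judge segments overlapping antisense Alus against Alu pseudo-exons, since even unspliced copies have exon-like silencer scores. Also, rarely included exons show less contrast, so a middling score doesn't exclude splicing.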